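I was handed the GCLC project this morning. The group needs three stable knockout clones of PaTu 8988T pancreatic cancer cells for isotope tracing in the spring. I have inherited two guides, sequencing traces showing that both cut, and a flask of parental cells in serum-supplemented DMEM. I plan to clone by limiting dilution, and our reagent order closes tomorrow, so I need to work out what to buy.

My instinct is ferrostatin-1, but these knockouts die mostly through apoptosis, so blocking ferroptosis is unlikely to save them. Glutathione ethyl ester is tempting too, yet I can't trust it to restore their internal supply. I'll order plain reduced glutathione, dissolve it fresh, and use it at 3 mM with 100 µM β-mercaptoethanol throughout cloning and afterward. I mustn't drop the mercaptoethanol, since glutathione by itself looks fine for four days and then gives hardly any clones. Other groups report mixed outcomes, so I'll verify colony growth in our cells on days 10 and 17.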